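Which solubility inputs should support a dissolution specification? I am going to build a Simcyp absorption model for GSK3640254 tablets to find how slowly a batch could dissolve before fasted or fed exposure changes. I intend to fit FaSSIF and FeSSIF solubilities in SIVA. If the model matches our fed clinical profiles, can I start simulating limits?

A fed match won't validate those inputs. Oleic acid, absent from standard media, approximately halves this drug's fasted solubility. Standard-media micelle partition coefficients inflate fasted exposure and shrink the predicted food effect, so your limits would rest on the wrong baseline.

Measure 24-hour solubility at 37 °C in fasted (pH 6.5) and fed (about pH 5) media containing oleic acid and cholesterol. Fit neutral and ionized coefficients jointly to just that pair, checking fitted against measured fasted solubility. Fed solubility's pH dependence remains uncaptured, but fasted predictions improve, so simulate your limits with these coefficients.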